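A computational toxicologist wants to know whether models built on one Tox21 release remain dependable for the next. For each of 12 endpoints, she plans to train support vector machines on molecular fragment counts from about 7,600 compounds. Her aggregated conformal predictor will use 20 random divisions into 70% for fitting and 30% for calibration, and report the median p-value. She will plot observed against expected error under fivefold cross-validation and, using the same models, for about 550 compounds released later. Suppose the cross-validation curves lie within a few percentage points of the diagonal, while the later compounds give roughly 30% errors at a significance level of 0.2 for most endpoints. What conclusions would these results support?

I'll follow one later compound through the system. It becomes fragment counts, receives scores from 20 models, and is ranked against older calibration compounds. Its p-value is trustworthy only if it and its assay label are exchangeable with theirs.

Could taking the median cause the trouble? A median of p-values need not be uniform, so aggregation can distort calibration. But the held-out compounds in cross-validation undergo the same aggregation and land within a few points of the diagonal. The distortion would need to be about ten points and appear only for later compounds, which would itself imply that those compounds differ.

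Chance is also too small. With 550 compounds, the standard error at 20% is roughly 1.7 points, so 30% is far outside it, even allowing for some missing labels.

I would conclude that the predictors are well calibrated within the original release, but that the later release is not exchangeable with it, and nominal 80% confidence delivers only about 70% for most endpoints. These results don't distinguish changed chemistry from changed assays or labelling. She should recalibrate on representative newer compounds and check the error rate, by class, on a separate portion of them.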